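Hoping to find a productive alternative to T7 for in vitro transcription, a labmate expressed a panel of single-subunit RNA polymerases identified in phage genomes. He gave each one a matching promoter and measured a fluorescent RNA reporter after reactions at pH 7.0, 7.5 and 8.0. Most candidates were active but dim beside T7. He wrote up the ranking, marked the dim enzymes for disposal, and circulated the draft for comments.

The ranking is premature because his range ends at neutrality. A newly mined polymerase can have a narrow optimum around pH 6.5, giving roughly two to six times its output in ordinary T7 buffer while showing little improvement at 7.0. He should keep every candidate and repeat the panel, including T7, with a pH 6.5 condition in 40 mM MES. Since acidity also alters fluorescence, all samples should be read in the same neutral dye buffer. Evidence for these optima is limited, and the repeat will show whether his enzymes have them.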